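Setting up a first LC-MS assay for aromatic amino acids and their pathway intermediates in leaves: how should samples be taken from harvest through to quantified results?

I'd use a cold extraction with an alkaline phase separation and HILIC-MS. Avoid the acid in standard amino acid protocols, because it converts arogenate to Phe and prephenate to phenylpyruvate. Even unbuffered extracts are acidic enough to inflate Phe in arogenate-rich leaves.

1. Harvest five or six biological replicates at the same leaf age and time of day, freezing them in liquid nitrogen within seconds. Store at −80 °C.

2. Grind frozen and weigh 30 to 40 mg into prechilled tubes without thawing.

3. Add 400 µL of cold 2:1 methanol/chloroform containing labelled Phe, Tyr and Trp near their expected levels. Vortex, leave on ice for an hour and spin cold.

4. Per 175 µL of supernatant, add 75 µL chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Vortex, spin cold for 10 minutes and collect the upper phase. Process a second aliquot with plain water for dehydroquinate and dehydroshikimate.

5. Dilute an aliquot to about 75% acetonitrile and spin again. If you must concentrate it, freeze-dry and redissolve in 80% methanol with 1 mM NaOH, omitting NaOH for the water aliquot. Keep vials at 4 °C and inject within a day.

6. Run a polymeric zwitterionic HILIC column from 80% to 20% acetonitrile over 15 to 20 minutes, with 10 to 20 mM ammonium carbonate near pH 9. Negative mode covers the amino acids and intermediates. Re-equilibrate with at least ten column volumes.

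7. Confirm retention times with standards. Arogenate can fragment in the source and mimic Phe, while chorismate and prephenate share a mass, so both pairs need separating.

8. Randomise injections, with extraction blanks and a pooled QC every eight samples. Quantify against six to eight calibrants using internal standard ratios, and report nmol per gram fresh weight. Use matrix-matched calibration for compounds without labelled standards.

Arogenate standard is hard to obtain, but you can estimate it from the extra Phe formed when an aliquot is acidified. Arogenate and prephenate recover poorly, so absolute amounts need correcting, ideally with 15N-arogenate. Phenylpyruvate, chorismate and phosphorylated intermediates need other methods. If you only need the amino acids, C18 with formic acid is simpler, although Phe may then include arogenate.

Before using valuable samples, check amino acid spike recovery (80 to 120%), dilution linearity and 24-hour vial stability on spare leaves.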